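Dear student,

Seeing equally long beats in two electrically paced lines of stem-cell-derived heart cells, a hasty reader would declare their genetic difference harmless. But pacing can conceal a difference that spontaneous beats reveal, probably because each stimulus arrives before the starting voltages have drifted apart.

Something similar troubles people who film fat cells migrating in fly pupae. The actin reporter Utrophin-GFP slows the cells, while LifeAct-GFP has no detectable effect on their speed. Both label actin well, so the choice rests on tracking nuclei with and without each reporter.

In each case, the means of observation can alter the behaviour observed. Keep that in mind for your pull-downs.

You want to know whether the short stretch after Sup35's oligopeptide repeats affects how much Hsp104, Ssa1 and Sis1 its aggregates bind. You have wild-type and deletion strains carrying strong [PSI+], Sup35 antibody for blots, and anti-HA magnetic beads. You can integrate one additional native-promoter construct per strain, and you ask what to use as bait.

Any bait expressed in the cell becomes part of the assembly it retrieves, and so may change it. The customary choice, the tagged NM fragment, could hide a genetic difference as pacing does. With this deletion it can abolish a slight increase in aggregate size, perhaps by recruiting chaperones itself. You would risk missing a binding loss of about a fifth.

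You cannot pull down HA without a tag, so follow the fly workers and validate yours on a separate readout. NM can mask the mutation even at single copy, under the native promoter and with the same deletion. Begin by sizing aggregates in tracer-free strains on semi-denaturing agarose gels, at matched protein levels. Then build matching full-length baits, with HA between the M and C domains, and confirm that they preserve the direction and approximate size of the shift. Only then measure binding, dividing co-captured chaperone by the aggregated portion of the captured Sup35.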